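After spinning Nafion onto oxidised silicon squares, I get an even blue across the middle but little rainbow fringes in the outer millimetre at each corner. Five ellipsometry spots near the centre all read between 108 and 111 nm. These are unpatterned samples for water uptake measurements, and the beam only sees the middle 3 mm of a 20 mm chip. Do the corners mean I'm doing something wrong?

No, those corner fringes are normal when you spin onto a square chip. Liquid gathers at the edges, and the corners dry differently in the faster airflow, so the thickness varies there and shows up as interference colours.

Your readings of 108 to 111 nm and the even blue say that the film is uniform where it matters. The fringes are far outside your 3 mm measurement area, so keep the recipe and go ahead with the water uptake runs.

Take a dry baseline on each chip and measure the swelling at that same spot, since a 3 nm difference between positions could be comparable to the swelling at low humidity.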